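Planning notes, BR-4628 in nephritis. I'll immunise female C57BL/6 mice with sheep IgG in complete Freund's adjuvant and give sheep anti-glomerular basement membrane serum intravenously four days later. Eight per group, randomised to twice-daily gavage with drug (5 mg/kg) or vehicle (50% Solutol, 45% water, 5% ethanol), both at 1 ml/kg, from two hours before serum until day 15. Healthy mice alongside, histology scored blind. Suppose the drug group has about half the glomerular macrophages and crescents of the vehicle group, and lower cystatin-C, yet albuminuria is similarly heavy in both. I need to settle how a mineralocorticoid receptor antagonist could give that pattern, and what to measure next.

The antibody injures the filtration barrier directly, with complement and neutrophils contributing early; macrophages and T cells then drive crescents and loss of filtration. Mineralocorticoid receptor signalling promotes that macrophage response. Could the vehicle distort the comparison? Each dose is only about 20 µl, with roughly 40 mg/kg ethanol, and both groups get identical Solutol, so the difference belongs to the drug.

The pattern therefore suggests that blockade curbs inflammation and preserves filtration while podocyte damage persists. Next I'll measure renal CCL2, TNF-α and macrophage activation markers, plus nephrin, podocyte number and foot-process effacement. Glomerular sheep IgG, mouse anti-sheep titres and blood pressure will test for weaker induction or haemodynamic protection.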